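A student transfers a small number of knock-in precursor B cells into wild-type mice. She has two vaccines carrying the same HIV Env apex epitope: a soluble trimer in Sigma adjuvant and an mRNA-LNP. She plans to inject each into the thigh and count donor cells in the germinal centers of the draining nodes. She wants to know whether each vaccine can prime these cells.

**What would an empty protein readout establish?**

It would establish little about priming ability. Apex trimer in this adjuvant can barely recruit rare precursors from muscle, yet succeed intraperitoneally at the same dose.

**How should she change the experiment?**

She should inject 10 μg of adjuvanted trimer intraperitoneally and examine splenic germinal centers on days 8 and 13. The mRNA stays intramuscular, with inguinal nodes collected.

**Is protein in the thigh still useful?**

Yes, it serves as an additional route control. Evidence for the effect covers one trimer and adjuvant, so this group checks her own preparation.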